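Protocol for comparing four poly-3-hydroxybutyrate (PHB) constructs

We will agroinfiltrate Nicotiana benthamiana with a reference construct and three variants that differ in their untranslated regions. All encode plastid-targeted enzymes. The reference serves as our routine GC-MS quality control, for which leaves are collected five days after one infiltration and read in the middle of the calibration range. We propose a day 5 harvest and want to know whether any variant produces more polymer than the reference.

We will retain the single infiltration and day 5 harvest. Early sampling is a problem for cytosolic PHB pathways, whose product can remain undetectable through the expression peak. Those call for re-infiltration on day 5 and collection on day 13. Our pathway operates in plastids, and its reference is already comfortably quantifiable on day 5, so a variant that improves on it will be measurable too.

The work will proceed as follows.

1. Pathway and P19 strains will each be adjusted to OD600 0.5 and combined in equal volumes. Mature leaves of four- to five-week-old plants will be infiltrated and the areas marked. Each construct and a pathway-free control will have ten biological replicates, with plants assigned at random.
2. On day 5, leaf condition will be recorded, and approximately 100 mg from each area will be weighed and frozen.
3. Ground samples will be washed at 55°C for an hour in methanol, then for an hour in each of two changes of ethanol.
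4. Residues will be incubated at 100°C for four hours with chloroform (0.5 mL), ethanol (1.7 mL), hydrochloric acid (0.2 mL) and the internal standard, methyl 3-hydroxyvalerate.
5. After addition of 0.9 M sodium chloride (4 mL), a portion of the lower phase will be silylated. The signal at m/z 189 will be divided by that at m/z 203 and read against standards prepared from pure PHB.
6. The batch will be accepted if the reference lies above the control and the quantification limit, as in routine use.
7. PHB per gram of fresh tissue will be compared between each variant and the reference, with confidence intervals adjusted for three comparisons. Any value below the quantification limit will be reported as such.

The conclusions will describe yield on day 5 and will make no claim about the maximum each construct could eventually reach.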